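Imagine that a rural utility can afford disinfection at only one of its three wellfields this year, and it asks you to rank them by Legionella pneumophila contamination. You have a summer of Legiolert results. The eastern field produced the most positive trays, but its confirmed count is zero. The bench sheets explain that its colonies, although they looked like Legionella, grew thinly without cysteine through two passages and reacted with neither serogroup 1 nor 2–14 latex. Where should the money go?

Before ranking anything, change those zeros to "presumptive L. pneumophila" and have the well fluid or colonies identified by mip qPCR or MALDI-MS. Two failed tests feel decisive, but some environmental L. pneumophila both grow weakly without cysteine, even after subculture, and escape both latex reagents. One such strain living in that field could make your worst source look like your cleanest. The pattern alone does not prove identity, so restore the counts where either method confirms the species. Until then, tell the utility that the eastern field's rank is unresolved.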